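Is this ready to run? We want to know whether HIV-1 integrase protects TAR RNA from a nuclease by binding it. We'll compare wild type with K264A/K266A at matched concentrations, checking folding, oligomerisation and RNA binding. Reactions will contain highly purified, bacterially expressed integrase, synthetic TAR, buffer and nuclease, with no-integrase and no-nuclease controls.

Assigning an effect through a single binding mutant can go wrong if the changed residues serve another partner, because both losses get counted as one. Your mutant does impair binding to INI1/SMARCB1 about as much as to RNA, at least in the isolated domain. Folding checks can't see that, and it is why abnormal viral cores can't be blamed on RNA alone with this mutant.

For that problem to arise, though, the other partner must be available. Bacteria don't make INI1, and you aren't adding any, so neither protein has an INI1 interaction to lose in your tubes. Go ahead with the controls you list, and read protection against RNA binding as usual.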